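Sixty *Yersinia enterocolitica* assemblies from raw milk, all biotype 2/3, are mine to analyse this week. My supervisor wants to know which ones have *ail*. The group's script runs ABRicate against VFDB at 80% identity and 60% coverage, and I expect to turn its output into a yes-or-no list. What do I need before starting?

I need a negative I can believe. This screen overlooks *ail* in whole collections of biotype 2/3 carriers while still finding genes such as *ystA*, so a busy output won't reassure me. Nor will a *Y. pseudotuberculosis* control, whose *ail* it picks up in practice.

To use the script alone, I'd have to see it, unmodified, detect confirmed carriers of my lineages and leave a non-carrier negative. I have no such controls. Annotation recovers the overlooked carriers, so I'll run Bakta on all sixty and extract *ail* for my list.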